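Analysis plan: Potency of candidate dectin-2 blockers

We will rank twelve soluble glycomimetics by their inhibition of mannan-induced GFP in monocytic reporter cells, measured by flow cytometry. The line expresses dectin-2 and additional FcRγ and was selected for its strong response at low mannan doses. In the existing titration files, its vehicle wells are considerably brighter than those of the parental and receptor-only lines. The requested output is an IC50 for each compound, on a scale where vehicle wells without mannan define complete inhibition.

Vehicle wells probably include recognition of the culture's own glycans, so effective blockers could appear to exceed complete inhibition. Since precedent is limited, we will first compare 48-hour cultures in 25 mM mannose, 25 mM galactose and ordinary medium, followed by a 16-hour mock stimulation. If only mannose lowers GFP, while sparing an unrelated pathway, we will fit each curve's floor freely.

Sensitization can also reduce information despite brighter responses. We will therefore use whichever line has the higher channel capacity, calculated by maximizing dose-GFP mutual information over dose probabilities.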